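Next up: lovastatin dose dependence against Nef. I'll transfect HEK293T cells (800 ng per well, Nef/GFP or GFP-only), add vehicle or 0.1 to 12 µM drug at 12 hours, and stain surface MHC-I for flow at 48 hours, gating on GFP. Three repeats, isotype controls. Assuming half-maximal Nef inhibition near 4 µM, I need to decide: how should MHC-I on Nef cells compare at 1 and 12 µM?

Nef lowers surface MHC-I, so inhibiting it should raise staining. The assay is rooted in T cells and relies on endogenous HLA-A or HLA-B, AP-1 trafficking and intact membranes. HEK293T cells provide these, although downregulation may be shallower, and a pan-class-I antibody also detects Nef-resistant HLA-C. This narrows the window without reversing the direction.

Toxicity deserves consideration because 36 hours at 12 µM can slow growth and round some cells by limiting prenylation. To overturn the comparison, it would have to shift staining among intact GFP-positive cells by about half the Nef-induced deficit. That is unlikely, since dead cells tend to detach or lose GFP. A viability dye would exclude the remainder, while dose-matched GFP-only cells would reveal any general change in MHC-I.

Surface MHC-I should therefore be higher at 12 µM than at 1 µM. Assuming a Hill slope of one and full attainable inhibition, dose/(dose + 4) gives roughly 20% recovery of the lost signal at 1 µM and 75% at 12 µM. For illustration, if Nef leaves 40% of the GFP-only level, staining would rise to roughly 52% and 85%, respectively.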